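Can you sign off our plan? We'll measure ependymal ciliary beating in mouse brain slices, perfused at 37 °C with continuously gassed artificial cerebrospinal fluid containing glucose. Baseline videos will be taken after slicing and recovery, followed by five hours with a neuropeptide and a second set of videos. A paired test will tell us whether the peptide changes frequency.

Oxygen supply, the familiar worry with slices, is addressed by your gassed perfusion. I'd hold off because nothing separates five hours of peptide from five hours in a chamber. A bath can keep tissue active while its rate wanders, and a paired test detects consistent wandering just as readily as a drug effect.

You might thus attribute the slice's own change to the peptide. That is only a suspicion for ependyma, but airway cilia do drift. Fresh mouse trachea sustains frequency for twelve hours at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, without added calcium, magnesium or buffer. Even so, it gains roughly a third, for unknown reasons, and slows without glucose.

Keep your own solution, as that recipe is untested on slices. Follow untreated slices for the full five hours to see whether they drift. Then pair every peptide slice with a vehicle slice from the same mouse, record them at matching times, and test the difference between their changes.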